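Injected into the brain, a customary dose of the hormone α-MSH curbs feeding normally in mice carrying a human version of its receptor. These mice are nonetheless less sensitive to it. The dose is ample to cover the defect, which only a small dose uncovers.

Sea urchin embryos offer a counterpart. Stop β-catenin synthesis shortly after fertilization, and the skeletal genes that depend on it still activate, because enough has already been made. In each case, the outcome demands less than the system normally supplies.

Consider a worked case.

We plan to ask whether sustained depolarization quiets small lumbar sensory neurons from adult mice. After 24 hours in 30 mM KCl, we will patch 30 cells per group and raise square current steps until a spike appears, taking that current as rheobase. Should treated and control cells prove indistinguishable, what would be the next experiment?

This endpoint also asks little, leaving room for an unseen decline. Like the large dose, a step flatters a weakened system, and like the early protein, the remaining sodium current is enough. A real adaptation could be written off. Shrinking the stimulus cannot help, since it is already at threshold. What works in these neurons is slowing it, probably because sodium channels then inactivate on the way up and a depleted cell runs short.

The next experiment should therefore keep the treatment and use both shapes on every cell. Deliver 1 s ramps in 10 pA increments up to 1 nA, and expect ramp rheobase to rise. Roughly half of treated cells may never fire to ramps. Retain them as exceeding the limit, since discarding them shrinks the effect. Continue the steps to four times rheobase, because lost repetitive firing may show only at the highest currents.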